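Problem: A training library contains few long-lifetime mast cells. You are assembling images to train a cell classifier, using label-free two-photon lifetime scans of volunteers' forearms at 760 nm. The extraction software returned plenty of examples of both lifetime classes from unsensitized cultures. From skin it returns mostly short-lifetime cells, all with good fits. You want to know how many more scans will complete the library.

In living dermis, short-lifetime mast cells give about 2.5 to 2.7 times the signal of long-lifetime ones, although they are the fainter class in unsensitized culture. Your software may be discarding the long class, and further scans at the same settings would supply only its brightest members.

Look manually near capillary loops, 80–120 µm down, for faint, granular cells about 10 µm wide in gaps in the collagen image. Record binned counts for both classes at similar depths. Without changing your safe power, calculate new exposure = current exposure × photons needed for fitting / photons from long-lifetime cells. Allow nearly three times the exposure or binned area that the bright class needs, and lower the extraction threshold to retain the faint cells.

Now revisit several fields. A higher long-lifetime fraction indicates that the earlier settings missed cells. Check morphology before labeling the additions, because elastin lies near 1,600 ps and other immune cells overlap in lifetime. The brightness ratio is not established across instruments, darker skin or other body sites, so measure it for each that your library covers.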